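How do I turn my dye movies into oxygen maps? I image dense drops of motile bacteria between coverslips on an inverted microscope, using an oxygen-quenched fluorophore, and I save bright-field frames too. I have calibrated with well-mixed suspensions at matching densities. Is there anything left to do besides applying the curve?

Yes, mask the centre first wherever cells have settled. Without oxygen they stop swimming and sink, dimming the dye from below, which reads as extra oxygen. Mixed standards lack that layer and won't reliably correct it. In every frame, outline the dense core from bright field, confirm that its cells are immotile, and label it "inferred anoxic". Apply your curve only to the motile shell, or everywhere if no core exists. Check that oxygen nears zero at the core's boundary, since cells that stopped for other reasons don't indicate anoxia.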